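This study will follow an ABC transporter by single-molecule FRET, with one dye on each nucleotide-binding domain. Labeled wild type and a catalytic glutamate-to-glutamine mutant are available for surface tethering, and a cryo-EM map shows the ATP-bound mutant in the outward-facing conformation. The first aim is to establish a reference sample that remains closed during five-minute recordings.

The reference will be chosen by measured closed occupancy and dwell time. The map establishes only that closure is common, and the mutant may reopen as quickly as wild type. Vanadate also needs testing, because it leaves some transporters mostly open.

We will compare the mutant, wild type with 1 mM orthovanadate, and untrapped wild type, all kept in 5 mM Mg-ATP and saturating substrate. Acquisition will begin once the high-FRET fraction plateaus in fresh fields. Exposure will be reduced until the dyes outlast five minutes.

For each sample, we will report the fraction of time spent closed. Molecules that never close will be counted and excluded from kinetics. Irreversible signal loss will give k_bleach, while reversible FRET drops will count as openings. Mean dwells ending by either route will be corrected using 1/τ_closed = 1/τ_observed − k_bleach.

A candidate will pass if it is well populated, clearly outlasts untrapped wild type and has τ_closed above about 430 seconds, which keeps half the closed molecules shut for five minutes. If neither passes, we will use closed segments only.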